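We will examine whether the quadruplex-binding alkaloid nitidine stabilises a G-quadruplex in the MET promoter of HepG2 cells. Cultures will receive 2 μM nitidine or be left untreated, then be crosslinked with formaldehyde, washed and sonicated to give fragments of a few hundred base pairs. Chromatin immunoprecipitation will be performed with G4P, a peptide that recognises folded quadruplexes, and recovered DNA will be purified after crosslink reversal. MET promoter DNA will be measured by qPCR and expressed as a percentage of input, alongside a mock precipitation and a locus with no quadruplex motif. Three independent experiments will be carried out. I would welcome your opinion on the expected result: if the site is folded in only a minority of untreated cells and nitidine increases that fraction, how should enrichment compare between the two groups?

I first wonder whether the probe sees a folded site equally well in both groups, since only one contains nitidine, and both ligand and peptide may stack on the outer G-tetrads. Dividing by input would not cancel that. To erase, say, a threefold rise in folding, nitidine would have to mask about two thirds of the folded sites during capture. But it binds reversibly, has no obvious group for formaldehyde to tether, and is greatly diluted by washing and lysis, while G4P binds tightly. I think masking on that scale is unlikely.

I also consider whether treatment changes chromatin accessibility or general recovery. Input corrects for the amount of promoter DNA, and the mock precipitation and motif-free locus should expose any broad shift large enough to matter. A local change in accessibility could contribute, so I would not treat the signal as an absolute folded fraction.

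I expect higher MET promoter recovery, as a percentage of input, with nitidine. Untreated cells should show modest enrichment over background, and the two controls should stay low in both groups. Because only a minority of sites start folded, there is room for a clear increase, although its size need not match the change in folding exactly.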